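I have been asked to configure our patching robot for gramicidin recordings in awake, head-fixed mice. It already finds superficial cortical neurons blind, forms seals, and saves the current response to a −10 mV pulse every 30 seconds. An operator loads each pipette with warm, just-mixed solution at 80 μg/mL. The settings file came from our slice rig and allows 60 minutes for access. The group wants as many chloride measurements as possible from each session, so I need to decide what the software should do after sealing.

These pulse records arise as gramicidin inserts pores into the membrane under the tip. More pores mean lower series resistance and a taller transient. At this concentration, with warm, fresh solution, a good patch falls roughly twentyfold to about 50 MΩ inside 10 minutes. Having a motor hold the pipette should not alter that.

The setting that matters most is therefore the timeout. Patches that have not reached 100 MΩ by minute ten are said never to come good, so the inherited file would leave the robot idle for 50 extra minutes on each dud.

I will have gigaseal detection start the clock. After each pulse, the code will compute resistance in MΩ as 10 over the peak in nA, averaging estimates from the raw peak and an exponential extrapolated to pulse onset. A plateau under 100 MΩ will launch acquisition. A reading over 100 MΩ at 600 seconds will request a pipette change, regardless of any gentle downward slope.

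That threshold is a rule of thumb, so I will review every curve. Widespread failure means remixing first. If successes crowd the deadline, I will let a few stragglers run to see whether extra time buys usable data.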